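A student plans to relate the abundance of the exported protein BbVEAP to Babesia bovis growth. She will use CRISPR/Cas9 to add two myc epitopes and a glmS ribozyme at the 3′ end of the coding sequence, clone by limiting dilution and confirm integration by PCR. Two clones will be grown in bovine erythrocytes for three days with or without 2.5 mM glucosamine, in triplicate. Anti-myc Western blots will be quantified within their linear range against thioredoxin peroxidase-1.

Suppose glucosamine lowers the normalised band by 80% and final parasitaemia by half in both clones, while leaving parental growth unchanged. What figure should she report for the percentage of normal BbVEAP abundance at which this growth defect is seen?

An 80% reduction leaves 20%, but the reference for that figure is the tagged clone grown without glucosamine. Calling it 20% of normal assumes that the edited gene, when uninduced, yields as much protein as the native gene.

That assumption is unsafe here. The insertion changes the 3′ end of the transcript, which can alter its stability, and the ribozyme can cleave without added inducer because cells make their own glucosamine-6-phosphate. The myc tag could also affect protein turnover. Any baseline change carries directly into the answer. For illustration, if untreated clones had the full parental amount, the treated level would be 20% of normal, whereas if they had half, it would be 10%.

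None of the planned controls measures this baseline. PCR confirms integration, and thioredoxin peroxidase-1 corrects for loading. Both clones carry the same modification, so they would share its effect. Unchanged parental growth argues against glucosamine toxicity, but the parent has no myc tag and gives no band for comparison. Even normal growth of the untreated clones would not settle it, since parasites may make more BbVEAP than they need.

She needs to compare parental, untreated tagged and treated tagged parasites using an antibody against BbVEAP itself, or targeted mass spectrometry of a shared peptide. The percentage of normal would then be 20% multiplied by the ratio of untreated tagged to parental abundance.

She cannot give a percentage of normal abundance from this design. She should report that lowering BbVEAP to 20% of its level in the untreated tagged clones was accompanied by a halving of parasitaemia after three days.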